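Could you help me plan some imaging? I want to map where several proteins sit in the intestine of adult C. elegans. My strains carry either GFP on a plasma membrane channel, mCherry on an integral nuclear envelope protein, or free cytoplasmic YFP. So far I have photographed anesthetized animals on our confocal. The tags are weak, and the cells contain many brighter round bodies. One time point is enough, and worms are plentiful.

Kill the two membrane-tagged strains with a brief exposure to 95°C water before imaging. Those round bodies are autofluorescent gut granules, which longer exposures would only brighten. Heat nearly extinguishes them at 488 and 561 nm, while proteins anchored in membranes generally stay bright and in place.

Start by rinsing adults in S medium without levamisole. Remove most of the liquid, add about 1 ml of preheated water, then cool promptly and return them to S medium. Test a few seconds up to a minute, keeping the shortest effective time. No chemical fixative is needed.

Keep the YFP strain alive. Cytoplasmic reporters preserve badly, as do peripheral membrane, nuclear interior and mitochondrial ones. Lumen shape also needs live animals, because heating rounds it.

Support for this method is still slim, so validate each strain against live siblings on the same day at unchanged settings, comparing pattern and intensity away from granules. In untagged worms, gut intensity should give a ratio, (fixed − background)/(live − background), well under one.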